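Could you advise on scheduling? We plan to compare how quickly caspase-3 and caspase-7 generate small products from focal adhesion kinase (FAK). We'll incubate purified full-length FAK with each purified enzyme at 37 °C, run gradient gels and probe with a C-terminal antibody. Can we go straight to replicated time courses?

Reading a smaller band as a piece of a larger one is risky wherever something else can supply a protein of similar size. In etoposide-treated fibroblasts, an internal promoter produces the 40 kDa FAK-related non-kinase (FRNK) while FAK declines separately, and a C-terminal blot makes this look like cleavage.

That requires transcription and translation, however, and your purified mixture can do neither. A product that accumulates in your tubes has to come from protein you put in.

Go ahead with the time courses. Match the amounts of active enzyme, include the usual zero-time and no-enzyme samples, and stop aliquots in hot SDS buffer at closely spaced early times. Run three independent digests per enzyme, put paired series on the same blot, and compare initial rates of product formation.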